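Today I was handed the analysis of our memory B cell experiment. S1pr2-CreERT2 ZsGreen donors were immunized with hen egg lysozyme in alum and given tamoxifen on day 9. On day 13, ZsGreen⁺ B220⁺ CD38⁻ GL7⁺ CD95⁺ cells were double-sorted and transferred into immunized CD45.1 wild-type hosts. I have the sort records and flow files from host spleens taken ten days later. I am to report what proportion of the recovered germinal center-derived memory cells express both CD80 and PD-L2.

Green memory cells arise when tamoxifen activates Cre in an S1pr2-expressing cell and its descendants inherit the label. In an intact reporter mouse, those ancestors include both germinal center (GC) cells and activated cells that go straight to memory. About half of green memory can therefore be GC-independent, and postponing tamoxifen does not cure that.

If I were analyzing the donors' memory cells, I would need a doxycycline-controlled H2B-mCherry reporter to pick out the extensively divided ones. A switched-only gate would lose many real GC descendants, and bait might enrich the wrong cells. Not every lab sees the same mixture, so I would check it in our colony before doing that experiment.

Here, though, the transferred cells were purified GC B cells. The CD38⁺ activated and memory cells were left behind, and the hosts have no reporter to turn on. Any green memory therefore descends from the GC cells we put in, within the limits of sort purity. I can use the ordinary gate without a division reporter.

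1. I will read the post-sort purity from the records and report it, as for any transfer.
2. I will gate live, dump-negative singlets, then B220⁺ ZsGreen⁺ cells lacking the host marker CD45.1.
3. I will take all CD38⁺ GL7⁻ cells within that gate as memory, whatever their isotype or antigen binding.
4. I will set CD80 and PD-L2 thresholds using fluorescence-minus-one controls.
5. For each host, I will divide double-positive memory cells by total green memory cells. I will list event counts too, because transferred GC cells tend to be recovered in small numbers.

My report will describe these as memory cells derived from transferred GC B cells.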